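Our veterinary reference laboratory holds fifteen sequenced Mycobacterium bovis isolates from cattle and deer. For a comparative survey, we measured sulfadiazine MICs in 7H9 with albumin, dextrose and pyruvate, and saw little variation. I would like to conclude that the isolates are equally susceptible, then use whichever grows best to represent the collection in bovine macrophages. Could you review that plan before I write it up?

Your results show similarity in a medium without vitamin B12, which may not hold inside a cell. In the close relative M. tuberculosis, strains such as CDC1551 have a faulty B12-dependent methionine synthase, MetH. They look ordinary in 7H9 because MetE does the job instead. B12, which the host appears to furnish, represses MetE, locks up folate as methylfolate, and greatly increases their sulfonamide susceptibility. Whether any of your isolates behave this way is an open question that you can test.

1. Inspect metH in all fifteen genomes for deletions, frameshifts and premature stops. Use H37Rv as an intact control and CDC1551 as a defective one, adding an existing complemented derivative if possible.

2. Split your medium into three lots. Leave one alone, add 1 µM cyanocobalamin to the second, and add cyanocobalamin with 1 mM L-methionine to the third. Avoid light exposure.

3. Confirm with sulfamethoxazole that CDC1551 responds in your pyruvate medium, increasing B12 until its MIC no longer changes. Without this control, a negative survey would tell you little.

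4. Test every isolate in all three lots, starting with twofold sulfadiazine dilutions over 0.03–64 µg/mL and approximately 10,000 washed cells per well. Assess with MTT after seven days at 37°C, allowing longer if your isolates normally need it.

5. Score a series only when its own drug-free well has grown, as B12 can deprive a defective isolate of methionine.

6. Calculate the unsupplemented MIC divided by the B12 MIC. A large quotient points toward faulty MetH, and sensitivity that remains with methionine weighs against starvation alone.

7. If two groups emerge, take one representative of each into macrophages with ordinary 10% fetal bovine serum. Compare treated and untreated colony counts at 0 and 72 hours.

If every isolate has intact metH and none shifts while the control does, this concern is settled and one representative is reasonable.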